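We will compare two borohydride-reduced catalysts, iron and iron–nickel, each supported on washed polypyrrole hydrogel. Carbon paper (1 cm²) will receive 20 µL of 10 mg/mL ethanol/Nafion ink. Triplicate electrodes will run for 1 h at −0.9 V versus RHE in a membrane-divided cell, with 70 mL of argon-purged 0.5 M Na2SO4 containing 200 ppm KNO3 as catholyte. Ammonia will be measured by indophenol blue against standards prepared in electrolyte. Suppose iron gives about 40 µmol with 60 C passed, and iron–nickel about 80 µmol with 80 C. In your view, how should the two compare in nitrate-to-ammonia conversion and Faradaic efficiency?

The nitrogen starts as 14 mg of KNO3 in 70 mL, or about 138 µmol of nitrate, enough to supply either yield. Polypyrrole is another possible source, but each electrode carries only 0.2 mg of catalyst. Even pure polypyrrole, completely decomposed, would release only about 3 µmol of nitrogen. Background contamination is typically micromolar, against product concentrations of 0.57 and 1.14 mM. Neither source could explain the yields or their difference.

During reduction, some nitrate may stop at nitrite or leave as nitrogen gas, and some charge will make hydrogen. These routes lower the true ammonia yield or efficiency without distorting its measurement.

Once formed, ammonia could escape as the unbuffered catholyte turns alkaline, or cross the membrane as ammonium. Its high solubility and the short run suggest losses of roughly a few percent under gentle purging, whereas iron would need to have lost a third of its product to erase the efficiency gap. The remaining ammonia reaches the indophenol assay, where aliquots need dilution with electrolyte into the calibrated range.

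Each ammonia requires eight electrons, so 40 µmol accounts for 30.9 C and 80 µmol for 61.8 C. Iron therefore gives about 29% nitrate-to-ammonia conversion and 51% Faradaic efficiency, while iron–nickel gives about 58% and 77%. Iron–nickel achieves twice the conversion and 1.5 times the efficiency.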